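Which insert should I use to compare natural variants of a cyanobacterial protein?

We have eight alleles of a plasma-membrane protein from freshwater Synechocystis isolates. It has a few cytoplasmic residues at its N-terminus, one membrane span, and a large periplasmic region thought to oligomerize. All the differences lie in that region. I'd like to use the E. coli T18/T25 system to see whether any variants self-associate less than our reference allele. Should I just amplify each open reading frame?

Make your primary insert the periplasmic region alone, from the edge of the membrane span to the stop codon. Add no export sequence, because you want it to stay in the E. coli cytoplasm. Complete reading frames can all give strong signals even when some variants associate poorly, perhaps because membrane tethering saturates the reporter.

Tag each variant N-terminally with T18 and with T25, and pair it with itself. Check that the reference domain is strongly positive against empty vectors, then compare spots on 40 µg/mL X-gal plus 100 µM IPTG after overnight growth at 30°C. Immunoblot any white ones. A stable domain that loses signal counts as a candidate even when its parallel full-length fusion stays blue.

Don't assume this transfers to every protein, as it has not been widely tested. Check a weak and a normal variant by crosslinking full-length, single-cysteine versions in cells. Use that route throughout if the reference domain is negative, the membrane span drives oligomerization, or folding requires periplasmic disulfides or cofactors.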